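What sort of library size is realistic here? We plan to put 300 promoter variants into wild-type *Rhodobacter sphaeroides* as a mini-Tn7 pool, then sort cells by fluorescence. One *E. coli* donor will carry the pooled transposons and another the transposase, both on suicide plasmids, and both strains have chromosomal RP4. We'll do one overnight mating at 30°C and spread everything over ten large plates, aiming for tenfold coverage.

**Best answer:** Your design needs thousands of independent events from a transfer step with no measured efficiency. Efficiencies don't necessarily travel between species, even when all the machinery is supplied, and a pool keeps only those members that get through. Here you need 3,000 integrants, yet triparental Tn7 mating into this wild type can give zero. Expect few or none. Any variants missing from the sort would tell you nothing about their promoters.

Two changes improve matters. An additional strain carrying the RP4 helper pEVS104 recovers integrants although your donors already have RP4, for reasons nobody has established. Expressing transposase in the recipient beforehand also helps substantially, probably because a brief burst from a suicide plasmid is limiting.

For a library, introduce constitutive tnsABCD on a curable pBBR1 plasmid, grow that recipient under plasmid selection, and mate in the transposon with a counterselectable helper included. Pilot it first, dividing resistant colonies by viable recipients. Then divide 3,000 by that frequency to find how many recipients you must plate, and scale the matings accordingly.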